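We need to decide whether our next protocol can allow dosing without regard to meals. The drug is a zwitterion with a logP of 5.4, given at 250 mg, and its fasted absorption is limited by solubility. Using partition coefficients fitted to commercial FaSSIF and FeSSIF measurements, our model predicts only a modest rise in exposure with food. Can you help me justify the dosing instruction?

Check the fasted prediction before writing that instruction. Those media omit oleic acid, which can roughly halve such a drug's fasted solubility, so the real food effect may be larger. Remeasure both media with and without oleic acid and cholesterol (0.53 and 0.027 mg/mL fasted; 6.5 and 0.72 mg/mL fed). Use pH 6.5 for fasted and pH 5, 6.5 and 7 for fed, where the shift can reverse. Fit standard and supplemented pairs separately and rerun both simulations. Evidence for this effect is slim, so compare against fasted clinical exposure before dropping meal restrictions.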